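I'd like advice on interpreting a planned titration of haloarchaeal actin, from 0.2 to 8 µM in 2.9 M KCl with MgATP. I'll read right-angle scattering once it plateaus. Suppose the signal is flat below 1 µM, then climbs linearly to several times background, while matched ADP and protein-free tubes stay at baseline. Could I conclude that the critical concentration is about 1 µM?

You would be treating no signal as no product, which is risky when visibility takes more than mere presence. The copper pump ATP7A, for instance, can vanish from stained cells just by dispersing from the Golgi. The equivalent here would be polymer that scatters too feebly to detect, and a haloarchaeal actin can indeed pellet while giving no optical signal until PEG is added.

However, that requires polymer to be invisible in your buffer. A strong, linear, ATP-dependent rise would show that your instrument sees it perfectly well, and under those conditions ordinary scattering works without a crowder.

So yes. Subtract your blanks, fit a flat baseline joined to a rising line, and report the breakpoint as the apparent critical concentration in that buffer.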